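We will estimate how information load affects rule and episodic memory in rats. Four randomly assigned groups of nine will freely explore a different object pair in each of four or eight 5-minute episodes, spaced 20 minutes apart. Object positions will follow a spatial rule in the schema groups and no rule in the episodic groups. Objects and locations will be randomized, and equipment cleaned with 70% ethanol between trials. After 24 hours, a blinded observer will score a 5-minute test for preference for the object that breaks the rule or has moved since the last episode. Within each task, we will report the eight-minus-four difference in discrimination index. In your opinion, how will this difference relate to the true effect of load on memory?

Object exploration tasks use a rat's spontaneous interest in something unexpected to reveal what it remembers. The discrimination index expresses that preference relative to total test exploration, which limits the influence of general activity.

Rats do choose how long they explore during learning, but this would bias the comparison only if the groups differed systematically for reasons unrelated to load. Random assignment spreads keen and reluctant explorers across groups, while randomized objects and locations prevent consistent differences in attractiveness. Every episode offers the same five minutes, and fresh objects and 20-minute breaks help sustain interest. Any modest change in attention caused by experiencing eight episodes is part of the effect of that load.

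The eight-minus-four difference should therefore be a fair estimate of the effect of load on memory within each task, with a positive value indicating better memory after eight episodes and a negative value indicating worse. With nine rats per group, individual variation will scatter the estimate in either direction, so report each difference with its confidence interval.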